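Can a protein be present in the right amount and still mislead you? Put three HA detection tags on the tail of the human ion channel TRPM2, and it reaches the cell surface but opens poorly, probably because a nearby domain is disturbed.

Or fuse GFP to the worm protein LIN-28. Abundance is normal, yet activity slips just enough that mutations raising its expression no longer derail development. In both cases, counting molecules misses what the addition has done to them.

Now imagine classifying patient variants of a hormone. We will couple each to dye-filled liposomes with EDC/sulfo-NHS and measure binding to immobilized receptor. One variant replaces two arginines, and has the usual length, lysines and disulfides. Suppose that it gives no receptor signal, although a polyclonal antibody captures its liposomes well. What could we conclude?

Again we know that a modified molecule is present, but added bulk can obstruct a molecule without removing it. Antibody capture is our equivalent of surface delivery or normal abundance, and the liposome is our tag. We might call a harmless variant defective when its binding face is merely turned toward the membrane.

So we could say only that this conjugate did not bind detectably. Having the same lysines does not make variants couple alike. Other substitutions can erase the signal while sparing receptor binding, probably by shifting yield or orientation. To decide, biotinylate variant and wild type at one Avi-tag away from the binding face, and compare equal loadings on neutravidin liposomes. If coupling caused the loss, binding should return.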